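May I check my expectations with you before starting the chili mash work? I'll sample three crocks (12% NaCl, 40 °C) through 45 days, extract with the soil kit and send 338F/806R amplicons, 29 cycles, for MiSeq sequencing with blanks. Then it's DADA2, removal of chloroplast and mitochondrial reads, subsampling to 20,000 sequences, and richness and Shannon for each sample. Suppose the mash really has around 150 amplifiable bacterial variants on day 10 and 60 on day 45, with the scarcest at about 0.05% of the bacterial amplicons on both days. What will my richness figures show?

Let's start with whether 20,000 sequences is enough. We subsample after removing organelle reads, so a variant at 0.05% gets about ten reads, and its chance of getting none is roughly 1 in 20,000. We'd only lose many if they were several times rarer, although DADA2 may merge a few scarce variants with close, abundant relatives.

Now we follow the materials. Salt largely washes out during extraction, and the soil kit removes most pepper inhibitors. Its reagents can add bacterial DNA, and 29 cycles can create chimeras, but our blanks and chimera removal should leave few extra variants.

The beads also break open pepper cells, and these primers amplify organelle DNA. That costs us reads without changing the proportions among bacteria. If organelles make up 80%, we need 100,000 processed reads per sample, and at 95% we need 400,000. We should check that fraction on an early sample and sequence accordingly.

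With 20,000 bacterial reads retained, we should see close to 150 variants on day 10 and close to 60 on day 45, perhaps a few short. The roughly 60% decline will show clearly, and subsampling will barely affect Shannon.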